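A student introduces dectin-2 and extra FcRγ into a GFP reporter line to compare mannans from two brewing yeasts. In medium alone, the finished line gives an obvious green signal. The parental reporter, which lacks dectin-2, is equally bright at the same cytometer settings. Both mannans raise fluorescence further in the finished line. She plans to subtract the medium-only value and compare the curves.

Every culture contains glycans, and a lectin reporter with extra adaptor can respond to them.

**When would that explain a bright blank?** It becomes likely when the baseline depends on the lectin. Prolonged culture in mannose versus galactose would then test it.

**Does it explain this blank?** No. Cells without dectin-2 are just as bright, so the signal is background belonging to the original reporter.

**How should she proceed?** She should subtract the medium-only value, fit both curves and compare them as planned. Sugar competition is unnecessary.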